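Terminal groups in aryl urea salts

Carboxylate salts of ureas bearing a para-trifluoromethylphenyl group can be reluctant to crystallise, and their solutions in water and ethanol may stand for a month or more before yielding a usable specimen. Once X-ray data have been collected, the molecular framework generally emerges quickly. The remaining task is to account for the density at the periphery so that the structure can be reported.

Crystallographers customarily split an awkward CF₃ into restrained orientations, but this can conceal its conversion to a carboxylic acid during the long wait. The reaction is poorly documented, so check directly. Omit the fluorines, refine, and view the difference map. A pair of peaks spanning about 123° at a planar carbon signals carboxyl, while a tripod or ring suggests CF₃. Then examine the mother liquor and rinsed crystals by accurate-mass negative electrospray, seeking an ion 23.998 Da lighter than the parent. Reserve disorder modelling for groups shown to retain fluorine.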